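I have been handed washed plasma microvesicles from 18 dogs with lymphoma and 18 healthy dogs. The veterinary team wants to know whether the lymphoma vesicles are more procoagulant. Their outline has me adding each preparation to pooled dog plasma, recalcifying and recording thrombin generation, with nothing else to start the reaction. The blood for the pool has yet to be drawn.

I expect the healthy dogs' vesicles to give late, unfinished, erratic curves, even without corn trypsin inhibitor or added phospholipid. I need to block the pool's tissue factor pathway inhibitor (TFPI). I'll collect it in low-contact-activation citrate tubes to keep blanks flat, then incubate it with inhibitory antibody for 15 minutes at 37°C, titrating from 100 µg/mL. These conditions come from limited human work, so I must confirm that my antibody inhibits canine TFPI. I'll start the comparison only once healthy curves finish and treated blanks stay flat for 90 minutes.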